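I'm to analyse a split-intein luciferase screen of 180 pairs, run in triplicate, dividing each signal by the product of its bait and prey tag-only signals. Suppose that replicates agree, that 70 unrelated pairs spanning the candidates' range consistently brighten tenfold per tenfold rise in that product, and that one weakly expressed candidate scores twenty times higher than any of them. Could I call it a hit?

A high ratio with a small denominator makes me pause, because dividing creates trends whenever the two quantities don't scale together. Sequencing counts can acquire a dependence on library size this way, when a gene fails to follow total reads. In this assay the danger is background rising less than proportionally with the product, which lifts faint non-interactors and requires scoring against the negatives' fitted log-log line.

But tenfold per tenfold is a slope of one, and it holds across my candidates' range. Distance above that line would just be the log of my ratio minus a constant, giving the same order. Weak expression would earn this candidate no advantage. I would keep the ordinary division and report the pair as a hit.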